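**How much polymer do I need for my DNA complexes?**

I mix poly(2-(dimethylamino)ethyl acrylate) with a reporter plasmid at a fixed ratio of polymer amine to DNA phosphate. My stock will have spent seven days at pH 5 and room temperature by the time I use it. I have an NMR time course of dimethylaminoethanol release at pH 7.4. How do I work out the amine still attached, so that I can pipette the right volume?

**Best answer:** A quick hydroxide correction would call your stock practically intact and overstate its bound amine. Expect several percent loss, because pH 5 slows early hydrolysis only several-fold, far short of 250-fold.

Follow release at pH 5, sampling closely on day one and then daily. Fit −ln(fraction intact) against time with a fast slope k1 until breakpoint t1 and a slower slope k2 afterwards. Multiply the starting bound amine concentration by exp[−k1·t1 − k2·(7 − t1)], with times in days. Calculate your volume from that, remembering that each lost amine also leaves a carboxylate.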